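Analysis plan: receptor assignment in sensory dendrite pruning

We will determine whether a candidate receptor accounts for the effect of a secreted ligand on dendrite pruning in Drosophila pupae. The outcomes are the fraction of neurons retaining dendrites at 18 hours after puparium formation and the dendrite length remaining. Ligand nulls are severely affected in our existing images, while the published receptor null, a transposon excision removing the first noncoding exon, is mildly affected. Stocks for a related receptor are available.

A mutant phenotype reflects only the function that the allele actually removes. This excision spares the coding sequence, so residual receptor could produce the same mild defect as redundancy. We will therefore base the assignment on a verified protein null.

We will blot early pupae from the excision and wild-type stocks, recording which isoforms the antibody recognizes. We will also delete the coding region, verify protein loss, and use that line to identify nonspecific bands. Transcript abundance will not count as verification.

The deletion, excision, ligand null and wild type will be scored together for both outcomes. The primary comparison is between the deletion and the ligand null. We will confirm it with a second neuronal marker and check background effects by rescue.

If the two match, we will report support for a shared pathway, leaving binding and co-receptors unresolved. If the deletion remains milder, we will combine it with the related receptor's mutant. The excision will not be used for double mutants, because genes in either the same or a parallel pathway can enhance a partial allele.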